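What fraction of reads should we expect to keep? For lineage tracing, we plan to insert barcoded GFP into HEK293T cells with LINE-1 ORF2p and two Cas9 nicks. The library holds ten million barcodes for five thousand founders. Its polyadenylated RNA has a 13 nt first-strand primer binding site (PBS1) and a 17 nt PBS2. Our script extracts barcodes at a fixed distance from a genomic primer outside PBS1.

Barcode collisions are the customary concern, but your library is ample.

Your script, though, assumes that copying always begins at the designed position. A short stretch of complementarity may not enforce that when the enzyme binds elsewhere more readily and isn't fussy about pairing.

ORF2p appears to extend the genomic flap on the poly(A) tail, even when mismatched. The added bases would displace the barcode, so real, fluorescent lineages would vanish from your analysis.

Budget for keeping about half, as a loose estimate. You are reading across the first-strand junction, which with 13 nt can be that inaccurate even when the opposite one is over 95% clean. Before making the library, extend both sites to about 30 nt. That can raise the clean share to around 80% with similar insertion efficiency, whereas 50 nt would reduce efficiency. Measure the share in a pilot at your locus, counting all quality-passing reads in the denominator.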